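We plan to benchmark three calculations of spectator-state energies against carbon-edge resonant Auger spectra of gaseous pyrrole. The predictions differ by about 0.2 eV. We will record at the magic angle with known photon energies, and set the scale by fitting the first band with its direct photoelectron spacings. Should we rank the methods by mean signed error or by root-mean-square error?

Both statistics inherit your zero, which comes from a template borrowed from a different process. When a process changes which components make up a signal, the old template may still fit, but in the wrong place.

Your template is the direct vibrational progression. Motion in the core-excited state redistributes its intensity, and exciting equivalent carbons can break symmetry and bring in new modes. The fit may then call an excited level the origin, lowering every experimental binding energy by perhaps a few tenths of an eV. You could award first place to a calculation that underestimates them.

Report both statistics, but first anchor the scale to the valence band that best keeps its shape on resonance, however well known the first origin is. Calibrate a direct spectrum and compare each isolated participator (one-hole) band with it at matched resolution, at every photon energy. Give the most stable band's prominent peak the binding energy of that same feature in the direct spectrum. Shift each kinetic energy axis until this peak lies at the photon energy minus that value. Treat methods as tied if their scores differ by less than the uncertainty from the reference value and any remaining distortion.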